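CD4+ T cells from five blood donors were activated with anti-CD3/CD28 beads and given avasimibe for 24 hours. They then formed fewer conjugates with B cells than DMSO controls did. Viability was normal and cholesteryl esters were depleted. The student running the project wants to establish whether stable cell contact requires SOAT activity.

Write the conjugate defect as the outcome of two possible inputs: less esterification and less glucosylceramide synthase (GCS) activity. Avasimibe delivers both in these cells, lowering hexosylceramide roughly as far as the GCS inhibitor D-PDMP does. One treatment cannot resolve two unknowns.

To estimate the GCS input, measure plasma membrane hexosylceramide (H) and ceramide (C). Each signal equals the true amount multiplied by that preparation's recovery, so recovery cancels in H/C. Dividing by the same donor's control removes the baseline:

R = (H/C with drug) / (H/C with DMSO).

R repeatedly below one points to reduced GCS activity, even without a ceramide rise.

The decisive step is to vary each input separately. Beside DMSO and avasimibe, count conjugates after selective GCS inhibition with eliglustat, and after non-toxic pactimibe matched for ester depletion. A defect shared only by pactimibe, with unaltered sphingolipids, supports SOAT. One shared only by eliglustat supports GCS, while defects with both suggest two contributions. Resemblance to D-PDMP is insufficient, since that compound can also disturb lysosomal cholesterol. Whether GCS affects these conjugates remains open until tested.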